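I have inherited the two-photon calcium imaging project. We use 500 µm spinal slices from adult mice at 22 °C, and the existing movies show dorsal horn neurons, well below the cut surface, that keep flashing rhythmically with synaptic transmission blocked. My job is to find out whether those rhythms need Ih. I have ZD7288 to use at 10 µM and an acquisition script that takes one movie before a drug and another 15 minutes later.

That script needs changing. In tissue this thick and cool, ZD7288 can take 70–90 minutes to block Ih almost completely, whatever instrument is watching. At 15 minutes, dependent cells could still be flashing and I would call them resistant. I'll perfuse for 90 minutes and image during the last five, with equally long vehicle runs.

Since that timing rests on little evidence, I'll first voltage-clamp a few cells at my imaging depth, temperature and flow. The time when block, 1 − I(t)/I(baseline), flattens near completion will set my final exposure.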